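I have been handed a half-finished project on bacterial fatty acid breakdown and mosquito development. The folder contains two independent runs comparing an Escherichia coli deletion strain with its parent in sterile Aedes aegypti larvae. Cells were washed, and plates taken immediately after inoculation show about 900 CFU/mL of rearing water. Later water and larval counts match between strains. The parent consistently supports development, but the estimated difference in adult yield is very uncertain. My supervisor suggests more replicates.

My first thought is whether repetition can help. It would be the wrong first move if the wells had started near 10⁸ CFU/mL, where the inoculum can hide a defect in this very pathway, probably by providing nutrients itself. These wells started at about 900 CFU/mL, though. The bacteria had to grow on the diet, so there is no such subsidy to remove. My problem is ordinary imprecision, and my supervisor is right.

I will choose the smallest loss that matters and fix the number of runs beforehand, using five in total as a starting point for a power calculation. I will keep the dose and food unchanged, house larvae singly, include uninoculated wells and score daily for 14 days. I will also continue plating water and fourth instars.

Then I will fit a binomial model, adult ~ strain + (1 | replicate). A deficit with normal counts would suggest a metabolic contribution, which I would confirm by complementation. I will call the pathway dispensable at this dose and diet only if the interval excludes my chosen loss.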